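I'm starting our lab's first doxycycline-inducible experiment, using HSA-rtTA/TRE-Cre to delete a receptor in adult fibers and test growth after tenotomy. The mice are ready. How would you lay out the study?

I'd compare floxed mice carrying both transgenes with floxed littermates lacking TRE-Cre, all on doxycycline, each randomized to tenotomy or sham. Start at about four months old with eight to ten per group, balanced for sex. A contralateral sham saves mice, though altered gait can load that leg.

First, pilot induction in three or four mice, using 0.5 mg/mL doxycycline in water with 2% sucrose for two weeks. Use dark bottles, change them every two to three days and monitor drinking. Measure recombination and receptor protein in plantaris, including untreated double transgenics to check for leak. Other cell types will leave some signal, so stain sections too. If deletion is weak, try 2 mg/mL or 625 mg/kg chow.

For the main study, induce, wash out for two weeks, then cut the gastrocnemius and soleus tendons, sparing plantaris. Washout confines deletion to existing myonuclei, but fusing satellite cells bring intact alleles, so recheck the receptor at harvest. If it returns, add a cohort on continuous doxycycline, remembering that this may also delete in differentiating satellite cells as HSA switches on. That may not hold for your driver, so check sorted myogenic cells for recombination around days 3 to 7.

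Harvest at day 14, with blinded fiber cross-sectional area as the primary outcome, plus muscle mass, fiber type and myonuclear number. Add a day 3 to 5 cohort if you want signaling. At dissection, check for tendon reattachment, a common reason for poor growth.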